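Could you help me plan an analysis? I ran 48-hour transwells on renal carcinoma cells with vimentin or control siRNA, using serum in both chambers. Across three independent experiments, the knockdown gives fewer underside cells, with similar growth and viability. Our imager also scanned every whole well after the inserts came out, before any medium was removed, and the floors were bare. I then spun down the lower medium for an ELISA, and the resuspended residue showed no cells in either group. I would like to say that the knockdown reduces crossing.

Your underside counts are suitable for that comparison. In a two-day assay with serum on top, especially after a cytoskeletal knockdown, cells can cross and then fall away, making a lightly stained membrane look like reduced crossing. Such cells would be on the floor or in the lower medium. Both were empty in both of your groups, so you can proceed with the standard analysis.

1. Count the underside fields using the same criteria throughout, ideally with the group labels hidden.
2. Average the fields within each insert. If you want cells per insert, multiply that mean by membrane area divided by field area.
3. Average the replicate inserts within each experiment, and compare knockdown with its matched control. Your sample size is the three independent experiments.
4. Plot the individual experiments and give the effect size with its uncertainty, alongside your growth and viability data.

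You can then state that fewer knockdown cells crossed over 48 hours. Mention the empty lower wells in your methods. The counts need no correction.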